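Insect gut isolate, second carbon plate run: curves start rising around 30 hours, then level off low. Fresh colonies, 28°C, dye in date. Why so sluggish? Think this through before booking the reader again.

My best bet is that the minimal fluid lacks something this isolate needs, since gut bacteria often depend on supplied vitamins or amino acids. Slow growth alone would explain the late start, but the low plateau suggests a limitation. Next come too few viable cells, then dye toxicity or unsuitable oxygen conditions.

First I'll compare the existing curves with A1. If it rises with the rest, I'm seeing background from reserves or carryover. If only some substrates rise, the use is probably real. I'll also check for dried edge wells.

Before booking, I'll run an ordinary 96-well plate in the incubator at 28°C, using glucose or my best substrate. I'll compare the current mix with added B vitamins, 0.005 to 0.01% yeast extract, a threefold heavier inoculum, and half-strength dye. Each gets a no-carbon partner, and dilute rich broth with and without dye will test toxicity. I'll look at 24, 48 and 72 hours.

A stronger signal with supplements means nutrition, an earlier rise with more cells means inoculum, and growth only without dye means I should read turbidity instead. If nothing helps, I'll try a duplicate under reduced oxygen and get a 16S identification to guide the medium.

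I'll book 72 to 96 hours once one condition clearly beats its no-carbon control, and seal the plates against evaporation.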